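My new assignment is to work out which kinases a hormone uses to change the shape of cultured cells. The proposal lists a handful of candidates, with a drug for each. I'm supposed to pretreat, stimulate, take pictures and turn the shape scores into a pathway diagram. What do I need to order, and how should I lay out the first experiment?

Every score will come from cells in which a drug has hit its intended kinase to some degree, for some length of time, along with whatever else it binds. So my diagram could end up reflecting my shopping list. That happens in IDG-SW3 cells, where LY294002 prevents parathyroid hormone-induced elongation and wortmannin, also aimed at PI3K, doesn't.

I'll order a chemically unrelated partner for each drug, matching isoform coverage and comparing off-target lists at my doses to avoid overlap. It only adds a few wells per kinase, so the partners go into experiment one, alongside vehicle and unstimulated controls.

I also need evidence that each drug works for the whole incubation. That means spare wells for an early and a late activity readout, such as phospho-Akt for PI3K. If activity remains or recovers, I'll sort out the dosing before judging shape.

Where both drugs silence a kinase but only one stops the shape change, I'll follow up that drug's off-targets. I'll draw a kinase as required only when both silence it and both stop the change.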